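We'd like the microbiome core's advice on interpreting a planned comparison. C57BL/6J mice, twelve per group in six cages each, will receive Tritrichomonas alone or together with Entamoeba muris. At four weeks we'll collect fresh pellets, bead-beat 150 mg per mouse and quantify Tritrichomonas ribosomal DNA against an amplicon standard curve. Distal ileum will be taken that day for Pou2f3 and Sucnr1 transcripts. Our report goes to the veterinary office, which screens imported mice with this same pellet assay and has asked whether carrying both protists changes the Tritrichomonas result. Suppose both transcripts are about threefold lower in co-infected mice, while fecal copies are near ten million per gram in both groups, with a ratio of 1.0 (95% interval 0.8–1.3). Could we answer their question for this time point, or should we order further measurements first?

The lower transcripts make me pause, because they could mean fewer tuft cells or less succinate stimulation in the ileum. Tritrichomonas might be behaving differently, or living in different places, despite equal fecal copies. But the veterinary office has asked whether its pellet result changes, and I would be measuring that directly with its own assay. I don't need to explain the ileum to answer it.

What else might differ between the two sets of pellets? Co-infection could alter water content, extraction efficiency, PCR inhibitors or ribosomal copies per organism. Entamoeba DNA could even contribute signal if the primers were poorly specific. Those possibilities would matter if I claimed equal numbers of live protists. Here, they would also act on the office's screening samples, so their net effect is already in the comparison. Likewise, a clean amplicon standard may misstate absolute recovery from feces, but both groups are read against the same standard.

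Could the agreement be uninformative? Ten million copies per gram should be comfortably above the detection limit and within an ordinary qPCR range, so I don't suspect a floor or ceiling. Failed Entamoeba colonization would make the groups alike, but nothing stated suggests it, and a threefold host difference argues against the added infection having done nothing. Cage mates are not fully independent, but six cages per group provide real replication, and I take the interval to reflect that design. It runs from 20% lower to 30% higher, which is small for a screening qPCR and very unlikely to change a positive call at this abundance.

I am confident we could answer without ordering further measurements. I would report that, in C57BL/6J mice at four weeks, co-infection with Entamoeba muris did not materially change the Tritrichomonas pellet result, with both groups near ten million copies per gram and a ratio of 1.0 (95% interval 0.8 to 1.3).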